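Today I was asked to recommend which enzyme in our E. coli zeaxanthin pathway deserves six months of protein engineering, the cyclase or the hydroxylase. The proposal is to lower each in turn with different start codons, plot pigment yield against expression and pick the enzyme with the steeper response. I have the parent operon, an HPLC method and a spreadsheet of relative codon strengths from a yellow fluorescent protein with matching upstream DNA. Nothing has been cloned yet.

A quick plot could send us after the wrong enzyme, because its expression axis would belong to the fluorescent protein. A codon listed at half strength might barely affect the cyclase yet cut the hydroxylase severalfold. I would then mistake unequal knockdowns for unequal sensitivity. Matching upstream DNA does not prevent this, and even the familiar starts can change places.

So I need to generate the range on these two genes and measure what I get.

I will begin by looking just inside each gene for other in-frame starts. One of those could hold expression up and make an important enzyme look irrelevant. Next I will amplify both genes with fully degenerate bases at the three start positions, join them by Golden Gate assembly and sequence the mixture to check that no base is underrepresented.

There are 64², or 4,096, combinations, but I only need useful ones. The chance of catching one is 1 − (1 − f)^n for n colonies and a useful fraction f. If I guess one in two hundred, 600 colonies give about 95%. Many may be inactive, so I will sort by color first and take a range of shades to HPLC.

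For each, I will record zeaxanthin, lycopene, beta-carotene and biomass alongside the parent. Lycopene piling up would point to the cyclase, and beta-carotene to the hydroxylase. I will sequence, remake and retest the best and most informative clones, keeping any with strange starts.

Then I will quantify both proteins, piloting each construct across a broad dilution range. Transcript levels will not do, since an operon can yield more protein after losing a standard start without any change in mRNA. Those protein measurements become my axis.

Experience with this in pathways is slight, so my recommendation will rest on the rebuilt strains. If one already meets our yield goal, we may not need the engineering project.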